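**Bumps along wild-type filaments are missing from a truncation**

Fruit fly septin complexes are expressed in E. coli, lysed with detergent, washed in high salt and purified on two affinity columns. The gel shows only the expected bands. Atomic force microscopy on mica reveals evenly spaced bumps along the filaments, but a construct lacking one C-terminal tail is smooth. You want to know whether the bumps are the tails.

**Possible causes:** The bumps may be the tails or bacterial lipid held by them. Salt does not break hydrophobic contacts, and a protein gel does not rule out lipid. Cargo repeats wherever its binding site repeats and leaves when that site is deleted, so both explanations fit.

**Check:** Chemical analysis matters most, because images only suggest carryover.

1. Extract both constructs and a buffer blank with chloroform and methanol.
2. Use thin-layer chromatography or mass spectrometry to seek phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover detergent.
3. Assay phosphorus in the washed organic phase and calculate phospholipid per complex. Establish recovery with a lipid spike and the detection limit with standards.

**Remedy:** If lipid is present, wash resin-bound protein with CHAPS before cleaving the tag. Remove the detergent, repeat the assay, confirm that the complex is intact and scan again.

**Interpretation:** Bumps that disappear and then return with added lipid are very likely lipid. Favor the tails if sensitive assays are negative and the bumps keep a fixed volume near 1.2 nm³ per kDa of tail, allowing for tip broadening.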